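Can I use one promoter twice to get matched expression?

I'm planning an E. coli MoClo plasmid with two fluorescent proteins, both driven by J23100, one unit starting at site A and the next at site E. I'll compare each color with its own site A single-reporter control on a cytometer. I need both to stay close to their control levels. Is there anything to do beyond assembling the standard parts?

Yes, give each copy its own screened spacer. Identical promoters can differ more than tenfold when the four-base assembly scar just upstream differs, and J23100 is at its weakest behind E. People suspect altered RNA polymerase contact, but that hasn't been confirmed.

Use your site A controls as targets. Amplify a reporter plasmid by inverse PCR with two phosphorylated primers, each with 18 degenerate bases on its 5' end, then blunt-ligate to put 36 random bases between scar and promoter. Run around two 96-well plates of clones through your cytometer, and retest and sequence those on target. Pick two different spacers, since repeating one encourages recombination. Don't just write a bland sequence yourself, because unscreened spacers can look fine alone and disappoint in a circuit.

You could first compare one reporter at A and in the intended position, with its real upstream neighbor, using one backbone, triplicates and a nonfluorescent blank. That tells you whether the move matters, though not why. Given site E and your need for matched levels, I'd screen now and measure both colors in the finished plasmid.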